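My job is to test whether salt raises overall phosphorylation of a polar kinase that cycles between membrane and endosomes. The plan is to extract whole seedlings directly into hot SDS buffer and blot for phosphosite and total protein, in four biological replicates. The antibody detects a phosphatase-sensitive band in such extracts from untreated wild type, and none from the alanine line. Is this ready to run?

The antibody sees only part of a mobile population, and that part may be somewhere other than the rest. In stained roots, this can leave wild-type membranes blank, probably because the phosphorylated form is a passing internal pool that needs trapping to be seen. An aspartate mimic, if recognised, can stain there because phosphatases can't undo it.

My kinase may well be distributed that way. But it misleads only when the answer depends on location, and I am dissolving every compartment into one tube. The pooled signal is already detectable, and the overall amount is all I'm asked for.

So the plan can run as written. I'll keep untreated wild type as baseline and alanine as negative, expose within the linear range, and compare phosphosite-to-total ratios across the four replicates.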